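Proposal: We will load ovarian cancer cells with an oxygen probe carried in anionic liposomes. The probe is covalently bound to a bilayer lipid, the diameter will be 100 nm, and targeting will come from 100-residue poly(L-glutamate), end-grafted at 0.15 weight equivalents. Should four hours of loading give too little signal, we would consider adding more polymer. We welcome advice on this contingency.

Review: Leakage from the aqueous core is not a concern for a probe bonded to the membrane. I would look instead at the thicket of terminally anchored chains. Such layers can prevent a carrier from touching cells, probably by holding a hydrated barrier between them. Your targeting component may thus cause the weak loading, and you might wrongly discard a good probe. Adding more would only yield discs or micelles.

Dense poly(L-glutamate) grafts associate about tenfold less than uncoated liposomes in one ovarian line, although the charge is similar. Adsorbed over poly(L-arginine), the polymer gives about a tenfold increase. Grafting can succeed elsewhere, as with hyaluronan in CD44-rich liver cancer cells, so the choice must be made by measurement.

Rewrite the contingency to compare bare, grafted and layered carriers in your cells at 1 µg/mL for four hours, corrected for background and brightness. If the graft must stay, also test 3, 10 and 20 times that dose, checking viability. If its signal plateaus too low, move to bare or layered particles.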